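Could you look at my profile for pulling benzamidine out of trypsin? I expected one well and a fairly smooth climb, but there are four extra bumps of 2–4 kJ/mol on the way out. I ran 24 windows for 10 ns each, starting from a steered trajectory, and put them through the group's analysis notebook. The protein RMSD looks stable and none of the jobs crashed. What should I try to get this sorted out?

My best bet is that the windows haven't relaxed from the steered pull. Ten nanoseconds is short for pocket waters and side chains to rearrange, and a stable protein RMSD won't reveal that.

First, discard 2 ns per window, reconstruct the two remaining halves separately, and plot them above the window histograms. If the bumps move or shrink, suspect sampling. Extend the affected windows to 30 to 50 ns, ideally with repeats started from a slower, independent pull. If benzamidine wanders sideways over the surface, add a funnel or cylindrical restraint and correct for it in any binding free energy.

Bumps that sit where histograms barely touch point to poor overlap. Add windows there, aiming for 0.05 to 0.1 nm spacing near the pocket with force constants of roughly 1,000 to 3,000 kJ/mol/nm².

The notebook could also be responsible, particularly if the bumps change with bin width or smoothing. Check its centers, units, temperature and factor of one half in the restraint energy, then compare with a standard WHAM program on the same files. If it fits a Gaussian process and the length scale is far below your window spacing, try inferring the noise along with the kernel, since noise fixed at the sampling errors can make the curve chase scatter.

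Some structure may be real, since benzamidine has known intermediates as the Asp189 salt bridge breaks and water enters. Keep bumps that survive independent repeats and exceed their errors. If repeats keep disagreeing, try replica exchange between windows or funnel metadynamics.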